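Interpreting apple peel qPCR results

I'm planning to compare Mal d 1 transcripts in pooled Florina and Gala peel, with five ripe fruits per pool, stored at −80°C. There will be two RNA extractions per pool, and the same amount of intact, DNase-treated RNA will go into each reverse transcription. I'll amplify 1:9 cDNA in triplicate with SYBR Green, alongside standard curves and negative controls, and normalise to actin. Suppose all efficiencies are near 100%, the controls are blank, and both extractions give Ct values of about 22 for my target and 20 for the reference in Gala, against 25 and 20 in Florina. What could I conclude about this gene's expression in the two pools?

The detail to notice is that actin comes up at Ct 20 in both cultivars. Actin expression can vary with tissue, ripeness and genotype, and if it differed here, normalising to it would distort the comparison. However, you are putting the same amount of intact RNA into each reverse transcription, so those matching Cts indicate that actin is about equally abundant in both pools. To produce your result artificially, Florina would need roughly eight times more actin transcript, offset almost exactly by poorer cDNA synthesis in both extractions. That is implausible for the same tissue at the same stage, processed in the same way. The three-cycle gap is in the target itself, and it is there with or without normalisation.

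The ΔCt is 22 − 20 = 2 for Gala and 25 − 20 = 5 for Florina. Taking Gala as the calibrator, ΔΔCt is 3, and with efficiencies near 100%, relative expression in Florina is 2⁻³, or 0.125. The blank controls and agreement between extractions support this reading, and three cycles is far beyond ordinary technical scatter of a few tenths of a cycle.

You could conclude that the Mal d 1 transcript you measured is about eightfold more abundant in the Gala peel pool than in the Florina pool. Report it as a comparison of two five-fruit pools, with the extractions and triplicate wells described as technical replicates.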